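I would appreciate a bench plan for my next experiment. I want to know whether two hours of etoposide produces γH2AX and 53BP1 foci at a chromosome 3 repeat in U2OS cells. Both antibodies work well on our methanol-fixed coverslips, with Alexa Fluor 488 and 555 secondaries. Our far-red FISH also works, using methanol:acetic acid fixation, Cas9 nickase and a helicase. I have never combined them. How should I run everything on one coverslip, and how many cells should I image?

The decisive step is to finish all antibody staining before any acid touches the cells. Starting with your FISH fixative extracts histones. Expect to lose most γH2AX foci after heavy damage and nearly all after mild damage, while faint 53BP1 foci may falsely reassure you. Completed staining survives that fixative.

1. Treat cells with 0, 1, 10 and 100 μM etoposide for two hours.
2. Fix in prechilled 100% methanol for 5 minutes at −20°C, then wash in PBS.
3. Block in 1% BSA and incubate with both primaries overnight at 4°C.
4. Wash, apply the fluorescent secondaries for one hour at room temperature, and wash again.
5. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, then wash three times in PBS. Do not add protective formaldehyde, because crosslinking probably hinders Cas9 access.
6. Perform nickase binding, helicase unwinding and probe hybridization at 37°C.
7. Image about 50 cells per condition per replicate, assuming that your methanol-only counts carry over. Adjust that number using the observed variance.
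8. Set segmentation thresholds on fully processed samples. Contrast may be unchanged or drop to about a third, and measured γH2AX–53BP1 colocalization can fall, so compare doses only within this protocol.

Other labs have had mixed results, and the evidence for count retention is thin, particularly beyond the acid step. Before the main run, test each antibody across your dose series with methanol alone, acid before staining, and acid after staining. The last should reproduce the methanol-only dose response, and low doses will expose losses best. Include an H2B stain, which should follow the DNA stain, since diffuse peripheral signal suggests extraction. Finally, recheck counts after the complete FISH procedure. If you add other targets later, remember that weakly bound proteins may be lost in the initial methanol.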